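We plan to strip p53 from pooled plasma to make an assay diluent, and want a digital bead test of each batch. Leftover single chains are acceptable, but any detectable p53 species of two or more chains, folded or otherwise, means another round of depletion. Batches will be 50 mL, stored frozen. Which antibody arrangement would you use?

Your protein naturally forms complexes, and a sandwich that binds one site twice can count these together with aggregates. That misleads when the two need telling apart. In patient studies, DO-1 capture with DO-1 detection gives high controls, probably from native p53 dimers and tetramers, and obscures the disease signal.

You, however, would reject a batch for containing either. A surviving tetramer may well give signal, and when it does, another round of depletion is the correct decision.

Use the ordinary same-antibody design, with DO-1 beads and biotinylated DO-1. Include buffer blanks, and undepleted plasma as a positive control. Set the detection limit at the blank mean plus 2.5 standard deviations, and deplete again whenever a batch exceeds it.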